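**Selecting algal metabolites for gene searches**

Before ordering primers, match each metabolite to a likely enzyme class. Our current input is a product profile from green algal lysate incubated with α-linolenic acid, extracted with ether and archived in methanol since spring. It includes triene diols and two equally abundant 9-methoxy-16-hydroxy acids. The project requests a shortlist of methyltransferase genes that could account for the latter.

1. Suspend the search, because methanol probably supplied the methoxy group. The 15,16-epoxytriene, apparently much longer-lived than leukotriene A4, can reach the extract and slowly form this 1:1 pair during storage.
2. Prepare fresh extract with minimal acid, analyze some immediately and divide the rest between methanol and dry acetonitrile. This check matters because the evidence comes from one enzyme system.
3. Reanalyze after matched storage. If the pair develops only in methanol, report it as an epoxide-derived artifact and cancel the primers, since no methyltransferase is needed.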